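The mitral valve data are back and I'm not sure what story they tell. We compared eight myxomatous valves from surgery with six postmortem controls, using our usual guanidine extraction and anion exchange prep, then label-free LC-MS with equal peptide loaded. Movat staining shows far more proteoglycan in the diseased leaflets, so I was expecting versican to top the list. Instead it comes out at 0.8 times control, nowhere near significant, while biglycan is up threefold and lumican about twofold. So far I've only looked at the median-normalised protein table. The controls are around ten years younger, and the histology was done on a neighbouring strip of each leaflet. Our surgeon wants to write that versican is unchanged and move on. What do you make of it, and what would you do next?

I wouldn't write "unchanged" yet. Equal loading and median normalisation measure versican relative to the enriched fraction, so if most proteoglycans rose together, a real increase could disappear. Movat also stains glycosaminoglycans generally, including hyaluronan.

1. Rescale unnormalised intensities by total peptide yield per milligram of tissue, ideally dry weight, and plot each valve.
2. Map versican peptides by domain, because cleaved G1 fragments lacking chains can be lost during anion exchange, and one protein value can hide G1 falling while G3 rises. A lower G1 to G3 ratio in diseased valves would suggest more cleavage, without proving it.
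3. Stain adjacent sections for versican, its ADAMTS cleavage neoepitope and hyaluronan, to distinguish accumulation, altered turnover and another source of staining.
4. If these disagree or suggest cleavage, run PRM for G1 and G3 with heavy standards on unfractionated, chondroitinase-treated extracts, since rescaling can't restore lost fragments.

For now, report "no detectable change in relative versican abundance in the enriched fraction" with its confidence interval. Age and postmortem delay remain caveats, for biglycan and lumican too.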